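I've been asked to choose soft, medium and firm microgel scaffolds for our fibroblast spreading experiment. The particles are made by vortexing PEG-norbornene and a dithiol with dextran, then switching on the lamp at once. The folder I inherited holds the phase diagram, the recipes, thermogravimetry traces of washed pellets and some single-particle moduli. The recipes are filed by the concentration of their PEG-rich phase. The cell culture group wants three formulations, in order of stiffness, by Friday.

Before ranking stiffness, I need to know what sets polymer content. The filing order assumes that the droplets reached equilibrium, but ours are cured straight off the vortexer. Mixing seems to partly homogenize the phases, so pellet content follows the PEG concentration of the whole tube. Choosing by tie-line endpoint could give the cell group nearly identical scaffolds, or put them in the wrong order.

I'll first re-sort the recipes by overall PEG, P. Content rises less than proportionally, so my candidates should span at least twofold, perhaps 2.3, 3.6 and 5.2 wt%. Each needs enough dextran to sit well inside the two-phase region, with the dextran-rich phase in excess.

Next I'll check the timing records and fix a short, constant delay for new batches. Standing for over half an hour can raise polymer content, and an hour may leave hardly any pellet.

For washed, swollen pellets packed the same way, I'll divide the mass lost at about 350–425 °C by the wet mass. Fitting content = a + bP lets me interpolate. These values include water between particles, so they understate the concentration within them.

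Stiffness also needs the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (1.0/1.1). Pt and Pb are the PEG concentrations of the PEG-rich and dextran-rich phases, and the last factor is their approximate density ratio. I'll regress modulus on P and VR, expecting it to rise with P and fall with VR, and test predictions on recipes left out of the fit. Varying dextran at fixed P will separate the effects. Particle moduli are noisy, so rheology of annealed scaffolds must confirm my ranking.

Support for this approach is limited to roughly 2–5% PEG and 22–39% dextran, and I'll recalibrate beyond that. I'll also compare two batches with equal P on different tie-lines. If their contents follow the endpoints, our process may be nearer equilibrium than I think.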